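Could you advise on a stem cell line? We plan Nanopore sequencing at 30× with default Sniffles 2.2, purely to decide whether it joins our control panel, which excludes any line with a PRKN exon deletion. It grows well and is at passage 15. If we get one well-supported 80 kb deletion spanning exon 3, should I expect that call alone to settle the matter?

Yes, though it's reasonable to pause over any list that has passed through a cutoff, because real cases near the boundary drop out. Screens for proteins that bind the nucleotide pppGpp can lose true binders just under the hit threshold, probably through background from other proteins.

Sniffles does something comparable with its depth filter above 50 kb. It can report one deletion and discard a larger one on the other allele, so that a line with two damaged copies resembles a carrier. That could well happen in yours.

For it to mislead you, however, your decision would have to depend on the difference between one damaged copy and two. Your panel excludes both. Run the defaults, and if that deletion appears, record it as the reason for exclusion and choose another line.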